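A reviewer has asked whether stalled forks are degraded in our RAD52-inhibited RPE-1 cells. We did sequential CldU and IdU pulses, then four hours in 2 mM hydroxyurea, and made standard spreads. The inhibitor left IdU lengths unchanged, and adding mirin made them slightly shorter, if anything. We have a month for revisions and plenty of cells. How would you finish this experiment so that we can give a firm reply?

Those spreads cannot exclude degradation, because resection of one nascent strand leaves its partner to carry the label. Spend the month adding S1 nuclease, which destroys that unpaired strand and makes the loss measurable.

In week one, use neutral comets to find a stall duration that precedes breakage.

In weeks two and three, repeat vehicle and inhibitor, each with and without 50 µM mirin, plus unstalled cultures. Permeabilise duplicate wells for 5–10 minutes in cytoskeletal buffer with 0.5% Triton X-100, then rinse with PBS and pH 4.6 S1 buffer. Treat one well with S1 at 20 U/mL and mock-treat the other, both for 30 minutes at 37°C. After rinses in S1 buffer and 0.1% BSA in PBS, scrape, pellet, lyse and spread. Compare dual-labelled fibres against equally digested vehicle controls, looking for S1-dependent IdU shortening that mirin reverses.

In week four, check that non-denaturing staining after a 20-minute IdU pulse shows a mirin-sensitive increase, since daughter-strand gaps also make fibres sensitive to S1.

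Prior evidence is sparse, so base your reply on your own replicates.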